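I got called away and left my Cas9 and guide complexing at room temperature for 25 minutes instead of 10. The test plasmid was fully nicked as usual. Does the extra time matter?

No, 25 minutes is fine, so go ahead and use it. Ten minutes is simply enough time for Cas9 to load the guide, and many protocols allow 20 to 30. Once formed, the complex is more stable than Cas9 alone and generally stays active for hours at room temperature. Your fully nicked plasmid confirms that it's working, so there's no need to add extra or change the next incubation.

If you aren't using it straight away:

- Keep it on ice for use later today.
- Store it at 4 °C for tomorrow, and repeat the plasmid test if you keep it longer.
- Leave it concentrated until needed, since dilute complex is more easily lost to tube walls.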